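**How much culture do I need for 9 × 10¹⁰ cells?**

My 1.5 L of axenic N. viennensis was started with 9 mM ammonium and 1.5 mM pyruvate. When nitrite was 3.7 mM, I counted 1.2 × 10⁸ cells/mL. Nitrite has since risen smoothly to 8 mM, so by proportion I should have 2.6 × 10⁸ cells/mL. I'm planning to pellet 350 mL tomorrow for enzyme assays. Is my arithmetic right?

Nitrite records how much ammonia has been oxidized, and this organism can carry on oxidizing after it has stopped multiplying. That happens when it runs short of pyruvate, which is used up neutralizing the cells' peroxide. The working rule is one mole of pyruvate for every two of ammonium. Your 9 mM therefore called for at least 4.5 mM, and you supplied a third of that. A smooth nitrite curve cannot tell you whether growth continued.

Count again before you pellet. If that is impossible, budget on the density you actually measured: 9 × 10¹⁰ ÷ 1.2 × 10⁸ per mL gives 750 mL, plus an allowance for handling losses. Your 350 mL might hold only about half of what you need.

If you can delay, add 3 mM pyruvate now and see whether counts rise, though little ammonium remains to support growth. Accompany any further ammonium with half as much pyruvate, and watch for bacterial contamination. The exact requirement isn't known, so keep counting to the end of your next batch too.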